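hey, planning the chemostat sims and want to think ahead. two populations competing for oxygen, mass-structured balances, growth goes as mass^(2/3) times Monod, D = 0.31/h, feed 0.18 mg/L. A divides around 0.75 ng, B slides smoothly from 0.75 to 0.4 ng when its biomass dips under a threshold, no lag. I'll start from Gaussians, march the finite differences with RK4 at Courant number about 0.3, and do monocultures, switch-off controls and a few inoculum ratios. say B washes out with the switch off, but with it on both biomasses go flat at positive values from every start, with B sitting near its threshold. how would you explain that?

I'd call that stable coexistence produced by negative feedback on B's division size. B is the better competitor when it is scarce and the worse one when it is common.

With growth per cell going as mass^(2/3), growth per unit biomass goes as mass^(-1/3). Dropping from 0.75 to 0.4 ng therefore buys roughly 23% faster specific growth at the same oxygen level. The switch-off washout tells you that large B needs more oxygen to break even than A does, given your parameters. Small B evidently needs less.

At steady state, A holds oxygen at the concentration where its own growth equals 0.31/h. B has to match that rate at the same concentration, and an intermediate division mass lets it do so. If B's biomass falls, its cells get smaller and it gains. If it rises, they get larger and it loses. That pins B within the transition region near its threshold, while A takes the remaining oxygen supply. A smooth response without lag helps it settle.

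One resource can support both because B's own density acts as a second regulating factor. Numerical diffusion could shift the exact balance a little, but the controls use the same scheme, and a return to the threshold from different inocula shows a real restoring force. You should find that modestly raising the threshold gives more B and less A, with residual oxygen staying at A's monoculture value.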